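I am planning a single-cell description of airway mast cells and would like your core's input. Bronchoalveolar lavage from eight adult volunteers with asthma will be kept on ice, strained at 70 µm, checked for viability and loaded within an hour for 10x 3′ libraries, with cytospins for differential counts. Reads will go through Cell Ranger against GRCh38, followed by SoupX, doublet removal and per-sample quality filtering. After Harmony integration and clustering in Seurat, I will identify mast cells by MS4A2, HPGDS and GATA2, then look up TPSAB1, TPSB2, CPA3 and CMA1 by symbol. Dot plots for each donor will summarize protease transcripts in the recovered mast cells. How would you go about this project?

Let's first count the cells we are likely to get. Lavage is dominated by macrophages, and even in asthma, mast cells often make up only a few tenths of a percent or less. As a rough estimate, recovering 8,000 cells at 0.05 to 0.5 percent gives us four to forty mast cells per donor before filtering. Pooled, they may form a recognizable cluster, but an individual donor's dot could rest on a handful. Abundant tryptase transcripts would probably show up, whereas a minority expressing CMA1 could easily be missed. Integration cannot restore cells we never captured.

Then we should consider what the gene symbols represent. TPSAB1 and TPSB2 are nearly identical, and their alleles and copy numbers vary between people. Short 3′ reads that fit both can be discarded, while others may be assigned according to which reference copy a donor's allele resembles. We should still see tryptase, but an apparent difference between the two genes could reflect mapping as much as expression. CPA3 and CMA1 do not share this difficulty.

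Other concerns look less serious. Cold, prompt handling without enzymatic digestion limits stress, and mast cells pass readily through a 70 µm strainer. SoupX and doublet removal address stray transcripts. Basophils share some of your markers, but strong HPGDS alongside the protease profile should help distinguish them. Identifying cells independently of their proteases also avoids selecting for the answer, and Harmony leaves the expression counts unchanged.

Could looking up a symbol miss a protease altogether? That happens in imperfectly annotated species, where a gene may be unnamed or carry an unrelated gene's name, making an abundant transcript seem absent. Your samples are human and aligned to GRCh38, where TPSAB1, TPSB2, CPA3 and CMA1 are all correctly named. We can therefore look them up directly.

That leaves us to decide whether low numbers justify changing the collection. Your aim is to describe protease transcripts in the mast cells you recover, which does not require finding every rare subset. Abundant transcripts should be visible even in modest numbers of cells, a sparse donor will be obvious, and the cytospins give a rough independent view of what was in the lavage. Enrichment would add delay and cell loss, and could alter which mast cells we see, so it is not needed for this description.

I would go ahead as planned, including lookup by symbol. When presenting the dot plots, give each donor's mast cell count so that a missing CMA1 dot is not overread, and note that TPSAB1 and TPSB2 are best interpreted together as tryptase.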